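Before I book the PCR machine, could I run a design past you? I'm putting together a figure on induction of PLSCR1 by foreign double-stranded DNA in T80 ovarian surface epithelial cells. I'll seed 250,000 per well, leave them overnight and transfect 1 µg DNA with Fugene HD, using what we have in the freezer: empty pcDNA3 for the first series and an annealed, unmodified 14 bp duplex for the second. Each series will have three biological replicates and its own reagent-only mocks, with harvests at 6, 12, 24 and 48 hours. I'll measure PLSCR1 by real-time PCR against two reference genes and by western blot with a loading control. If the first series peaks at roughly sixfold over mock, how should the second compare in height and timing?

Let's draw the route from DNA to PLSCR1. It is an interferon-stimulated gene, so we expect cytosolic DNA to activate cGAS, then STING and IRF3, with interferon feedback amplifying the response. Empty pcDNA3 is about 5.4 kb, which gives cGAS plenty of room to assemble the arrays of dimers that make it active.

Now we draw the 14 bp duplex beside it. That is barely the footprint of one cGAS molecule. Efficient activation in human cells generally takes roughly 45 bp or more, and improves further with length. IFI16 also needs longer DNA. At 1 µg we have nearly 400 times as many molecules as with the plasmid, but separate fragments cannot replace a continuous scaffold. Certain short duplexes with unpaired guanosine ends do stimulate cGAS, but we have no reason to think ours is one of those.

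We might also lose some duplex, since an unmodified 14-mer is easy prey for nucleases and may partly melt at 37 °C if it is AT-rich. That would weaken the response further, although length alone should decide the outcome even with perfect delivery.

So if the plasmid peaks at sixfold, we should expect the second series to stay near its mock, at about onefold from 6 through 48 hours, with no convincing mRNA or protein peak to time. That wouldn't argue against induction by foreign DNA. If we want a second positive series, let's use a purified PCR product of roughly 500 to 2,000 bp at the same mass, and check IFIT1 or ISG15 alongside PLSCR1. We can keep the 14-mer as an expected negative control, but I'd get the longer DNA before booking the machine.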